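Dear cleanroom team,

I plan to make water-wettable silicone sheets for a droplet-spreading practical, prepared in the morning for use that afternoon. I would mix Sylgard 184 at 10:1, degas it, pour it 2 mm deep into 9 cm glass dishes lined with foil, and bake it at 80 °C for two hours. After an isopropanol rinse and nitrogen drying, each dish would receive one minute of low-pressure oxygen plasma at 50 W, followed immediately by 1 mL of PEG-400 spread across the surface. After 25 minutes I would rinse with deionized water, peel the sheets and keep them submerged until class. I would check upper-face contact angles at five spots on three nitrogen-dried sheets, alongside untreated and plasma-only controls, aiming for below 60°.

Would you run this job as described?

The main threat to a wettable silicone surface is hydrophobic recovery. Oxygen plasma creates a polar, silica-like skin, which loses its wettability in air as chains reorient and uncured oligomers migrate upward. Here, however, the cure is adequate, the delay is only a few hours, and storage under water favours keeping polar groups exposed. Freshly oxidized silicone usually starts far below 60°, leaving room for some recovery during class.

The PEG step raises two questions. Coverage is sufficient, since 1 mL over roughly 64 square centimetres gives a film about 0.16 mm deep. Attachment is less certain, because brief contact at room temperature probably produces mostly adsorbed PEG, much of which will wash away. That would matter for a claim of permanent grafting, but the oxidized surface alone should meet this afternoon's needs. Similar angles on PEG-treated and plasma-only sheets would therefore not signal failure.

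Residual PEG could also dissolve into a test droplet and lower its surface tension, flattering the treated sheets relative to the controls. However, PEG-400 mixes freely with water and is only weakly surface active, so rinsing followed by immersion should leave too little to matter. Retained water could similarly exaggerate spreading, but the sheets are dried with nitrogen before measurement.

The two faces will differ, since the underside carries the foil's texture and is shielded from the plasma. The check is correctly made on the upper face, which cures smooth against air on treated and control sheets alike. The foil lies beneath and around the silicone, so it does not block treatment of that face. Peeling may crack the oxidized skin finely, but a 2 mm sheet should release from foil with little stretching, and a droplet averages over such small defects.

None of these risks seems likely to spoil a same-day practical, and the planned check measures the property that the class needs. The job can go ahead as described, with fairly high confidence of angles below 60°.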